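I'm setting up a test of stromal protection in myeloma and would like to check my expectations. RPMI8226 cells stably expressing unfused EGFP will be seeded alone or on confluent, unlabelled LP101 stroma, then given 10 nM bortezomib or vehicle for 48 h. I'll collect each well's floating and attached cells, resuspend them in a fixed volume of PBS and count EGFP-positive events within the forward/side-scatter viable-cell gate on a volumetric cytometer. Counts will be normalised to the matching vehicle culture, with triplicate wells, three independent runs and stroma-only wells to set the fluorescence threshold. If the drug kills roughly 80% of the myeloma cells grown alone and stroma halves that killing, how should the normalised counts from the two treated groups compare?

Let's start with what this counting method relies on: dead cells must drop out of the gate, and live ones must arrive as single cells.

Could dead myeloma cells stay green and pass as survivors? A label anchored to chromatin or membranes might persist, but our EGFP is unfused and soluble, so it leaks out when the membrane fails. Dying cells also shrink and change their side scatter, giving us two ways to exclude them. Some early apoptotic cells will still count, but to lift 20% survival even to 30%, one in eight killed cells would have to pass both tests. After 48 hours, we would expect a smaller error, far short of hiding the protection.

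Then we have the stroma. Scatter gating works best on free suspensions, and myeloma cells stuck to stromal cells could fall outside the gate. We collect both floating and attached cells, though, and normalise to a vehicle co-culture harvested the same way. Proportional losses cancel, and with ordinary dissociation, a drug-dependent difference in recovery large enough to obscure the effect is unlikely. The matching control also accounts for stroma's effect on baseline growth.

So we expect normalised counts of about 20% for myeloma cells alone. Halving the killing from 80% to 40% leaves about 60% on stroma, making the treated co-culture's normalised count roughly three times that of the treated monoculture.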